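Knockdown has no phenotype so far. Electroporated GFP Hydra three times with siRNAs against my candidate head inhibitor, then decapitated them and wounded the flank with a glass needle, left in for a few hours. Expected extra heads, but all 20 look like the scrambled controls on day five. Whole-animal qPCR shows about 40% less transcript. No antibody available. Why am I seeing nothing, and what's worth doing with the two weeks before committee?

I suspect your strain and the brief wound, with a weak knockdown on top, so this doesn't yet count against your candidate. In order, I'd consider these causes:

1. The background is unresponsive. Most GFP lines derive from AEP, which switches on Wnt genes at a puncture but, unlike Basel or 105, makes few or no ectopic heads there. A partial knockdown may not overcome that, so check your line's origin.
2. The injury is too short. Sustained wounding gives more ectopic growth, and a few hours may leave both groups below threshold. Leave nylon line through the flank for 12 hours, straight after removing head and foot.
3. The knockdown is patchy or in the wrong layer. Electroporation is mosaic and favours ectoderm, so 40% could mean strong loss on one side and none where you wounded. Check your gene's layer in the single-cell atlas. If your GFP marks that layer, add GFP siRNA and puncture the dark patch.
4. Protein persists, or you scored early. Wait two or three days after the last pulse before wounding, and follow animals for a week, counting ectopic tentacles too.
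5. The gene is redundant or isn't an inhibitor, which you can only argue once the controls work.

There is time for one good round:

1. Use Basel or 105 if available, checking that your siRNAs and primers match. Today, start electroporating on days one, three and five with candidate, scrambled and Sp5 siRNAs, aiming for 40 survivors each. Sp5 knockdown gives extra heads, making it your positive control. Keep watching your existing 20.
2. Meanwhile, give about 25 untreated animals each from your line and Basel or 105 the 12-hour wound. If only yours fail, suspect background. If both fail, suspect technique.
3. On day seven, remove head and foot and thread, reserving three small pools per group for qPCR so you know the knockdown at wounding.
4. Score blind on days 11 to 13.

If Sp5 gives nothing, suspect delivery. If Sp5 and the long wound both work but your transcript barely falls, try new siRNAs. As a fallback, collect a few regenerating tips at 24 hours for Wnt3 qPCR, which may shift without a visible phenotype. Even without extra heads, a validated assay and a measured knockdown make a respectable committee update.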